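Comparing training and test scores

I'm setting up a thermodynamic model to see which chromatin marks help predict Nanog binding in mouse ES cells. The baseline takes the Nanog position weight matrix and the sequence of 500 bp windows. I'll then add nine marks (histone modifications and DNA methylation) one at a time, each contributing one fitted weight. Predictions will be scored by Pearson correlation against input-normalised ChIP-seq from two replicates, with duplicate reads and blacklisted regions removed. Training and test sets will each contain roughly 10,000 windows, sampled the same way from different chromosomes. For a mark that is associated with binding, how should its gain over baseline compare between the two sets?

Let's follow the signal from Nanog on DNA to the correlation. Crosslinking loses brief contacts, while shearing and pulldown favour open chromatin. Mapping leaves repeats behind, deduplication can trim the tallest peaks, and blacklisting and input normalisation remove much of the artefactual signal. Some accessibility bias survives and may be shared with a histone mark, inflating its gain. But those steps act alike across chromosomes, so they shouldn't separate our two sets.

Next we cut the signal into windows and split them. Could information leak across? Separate chromosomes keep overlapping windows and shared chromatin domains apart, and identical sampling gives us similar mixtures of bound and unbound sites.

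Finally we fit the model, where noise could turn into apparent improvement. One extra weight on 10,000 windows captures roughly one ten-thousandth of the variance by chance. Even allowing for correlated neighbours and choosing the best of nine marks, that is tiny beside a useful association.

So we expect an informative mark to improve both sets by about the same amount. Sampling variation, roughly 0.01 in correlation or less, should outweigh any training advantage, so the test gain could fall slightly above or below the training gain.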